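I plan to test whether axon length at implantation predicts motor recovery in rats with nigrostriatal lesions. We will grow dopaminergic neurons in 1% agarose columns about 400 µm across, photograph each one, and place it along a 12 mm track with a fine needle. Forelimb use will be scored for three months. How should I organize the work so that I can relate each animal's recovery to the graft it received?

Your predictor is only useful if the graft in the brain still resembles its photograph. In rat brain, open needles occasionally deliver these columns with compressed aggregates and wavy axons, even when the bore is fine and release is gentle. The evidence is a small amount of qualitative histology, but such a graft would enter your analysis with a misleading length, so build protection into the surgery.

Heat-seal one end of 2 cm of Isoplast 2510 tubing (559 µm inner, 686 µm outer diameter). Trim the seal to 0.5 mm and make three lengthwise cuts in it. Slip this over the loaded needle (420 µm inner, 534 µm outer diameter), open the dura, and descend. At depth, fix the needle and pull the tubing up until the seal breaks. Withdraw both over a plunger held still. Grafts placed this way retain separate cell body and axon zones, judging from limited histology with no direct comparison.

Measure axon length just before loading, sheathe the needle for every rat, including controls, and regress recovery on that length.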